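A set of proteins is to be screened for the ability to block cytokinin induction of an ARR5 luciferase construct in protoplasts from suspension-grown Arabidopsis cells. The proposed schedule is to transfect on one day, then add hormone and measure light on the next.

Should the schedule change?

Yes, start reading around six hours after transfection. Waiting overnight increases background light and sacrifices most of the induction.

How can the weak early response be strengthened?

Include 0.5–2 µg of ARR2 plasmid with 3 µg of reporter, keeping total DNA equal. The treated-minus-mock signal rises about sevenfold or more.

Can a protein that fails to inhibit in those wells be discarded?

No, because genuine inhibitors, including ARR4, ARR7 and ARR15, look inactive when ARR2 is added. Screen every protein both with and without ARR2.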